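Why would a stronger sample give a weaker result? Microbiologists meet this with a hydrophobic peptide that stops bacteria growing around a well in agar, but loses its clear halo when heavily loaded. The cause is unexplained. The general warning is that greasy substances can have a response that rises and then falls, so top doses alone can mislead.

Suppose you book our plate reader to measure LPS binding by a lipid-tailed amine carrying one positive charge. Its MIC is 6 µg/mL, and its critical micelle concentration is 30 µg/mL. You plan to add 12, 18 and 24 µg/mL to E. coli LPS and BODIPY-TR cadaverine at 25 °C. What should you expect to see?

Your amine is another greasy substance, with fluorescence in place of the halo. All three doses could lie beyond the peak, giving a downward slope that understates binding.

In this assay, the signal can decline from about twice the MIC, even at half the critical micelle concentration. The amine probably forms mixed micelles with LPS that quench the displaced probe, so a normal LPS-free control won't clear your range.

We recommend 0.75, 1.5, 3 and 6 µg/mL, where one charge can already give substantial displacement. Include a pilot up to 24 µg/mL with LPS, keep buffer and incubation time identical, and fit only the rising part.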